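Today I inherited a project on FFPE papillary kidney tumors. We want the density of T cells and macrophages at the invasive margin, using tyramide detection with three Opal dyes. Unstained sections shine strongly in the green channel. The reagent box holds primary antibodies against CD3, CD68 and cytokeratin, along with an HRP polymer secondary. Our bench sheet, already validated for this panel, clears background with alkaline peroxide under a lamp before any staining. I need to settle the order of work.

Is there any reason to move that early bleach? It causes trouble in RNAscope, where treating sections before hybridization impairs staining, presumably because the alkali damages the target RNA. In that assay I would wait until the probes and AMP1–3 were on, then bleach before the first HRP reagent.

My panel, though, consists of three antibodies against proteins. Nothing I am measuring depends on intact RNA, and there are no amplification trees to wait for. The sheet has been validated for these epitopes, so I will follow it as written.

1. I will bake the sections, dewax them and rehydrate through graded ethanol, taking a tonsil section along as a positive control.
2. I will make the alkaline peroxide fresh and bleach under the lamp for the time on the sheet, then wash thoroughly so that none carries forward.
3. I will perform the specified heat retrieval and endogenous peroxidase block.
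4. I will apply protein block, the first primary antibody, the HRP polymer and the assigned Opal, with the usual washes.
5. I will strip the antibodies with heat, which leaves the covalently deposited dye behind, and repeat the staining cycle for the other two markers in their established order.
6. I will counterstain with DAPI, mount, and scan the whole batch at fixed exposures.
7. I will check that the tonsil shows the expected pattern and that a tumor section processed without primaries shows no specific staining.
8. I will outline the margin using cytokeratin and morphology, count CD3-positive and CD68-positive cells, and divide each count by the area examined.

Bleaching at the start lowers the glow before there is any dye to harm, which is all this job requires. I can begin dewaxing tomorrow.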